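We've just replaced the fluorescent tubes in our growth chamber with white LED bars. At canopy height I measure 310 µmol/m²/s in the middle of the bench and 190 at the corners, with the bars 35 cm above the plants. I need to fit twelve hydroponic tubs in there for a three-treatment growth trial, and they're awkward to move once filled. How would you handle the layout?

I'd leave the tubs in fixed positions, in four blocks of three grouped by light level, with each treatment randomly assigned once per block. Your corners get about 40% less light than the middle, enough to rival a treatment effect, so first spend an hour flattening that gradient.

If the bars move, space them more widely in the middle and closer together toward the edges. Line any nonreflective walls with white film, keeping the vents clear, and try increasing the distance to 50 cm. You'll lose some central intensity, which you can recover with the dimmer or a slightly longer day if the crop allows. Aim for every tub within about 10 to 15% of the mean. For leafy crops, 250 µmol/m²/s for 16 hours gives a suitable 14.4 mol/m²/day.

Then set out the empty tubs with their lids on, probably three by four, avoiding the extreme corners. With the lamps warm and the door shut, average several canopy-height readings over each. Rank the positions, making the brightest three one block, the next three another, and so on. Tubs in a block needn't touch. Check that you can reach them all, then fill them in place with a hose and distribute seedling sizes evenly among treatments.

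Analyze tub means with treatment and block in the model, giving four replicates per treatment. If light still varies a lot within blocks, plan on using each tub's starting light reading as a covariate instead. Remeasure midway, since the pattern changes as plants approach the bars.

Rotation is only worthwhile if the gradient stays severe and you have room for wheeled trays, in which case move the tubs within blocks twice a week. If twelve won't fit in reasonably even light, two runs of six central tubs also work.

Check leaf temperature before planting out, too. LEDs radiate less heat than fluorescents, so your old setpoint may leave plants slightly cooler.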